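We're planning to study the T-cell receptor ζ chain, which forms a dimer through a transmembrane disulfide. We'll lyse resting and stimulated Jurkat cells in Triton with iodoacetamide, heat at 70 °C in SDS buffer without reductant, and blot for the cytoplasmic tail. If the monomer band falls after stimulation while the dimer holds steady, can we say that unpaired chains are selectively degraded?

You would be treating disappearance from a band as disappearance from the cell, in samples that haven't been fully dissociated. Under such conditions, molecules can remain caught in large complexes and spread up the lane, and some forms may be affected more than others.

In your experiment, any monomer caught this way after stimulation would be scored as degraded. I don't know that ζ does this. My reason for asking is the p75 receptor C-terminal fragment, another small protein with a transmembrane disulfide, which can smear and lose monomer without reductant, probably by aggregating.

For that fragment, the answer is 1% β-mercaptoethanol in the sample buffer, rather than zero or the customary 5%: the smear clears and the Cys257-linked dimer stays. Your disulfide may be less tolerant, so inspect the uncropped lanes first, and keep your buffer if they are clean. If they smear, titrate low concentrations up to about 1%, with 0% and 5% references and empty lanes between. Look for a level that removes smear without weakening the dimer, and repeat your comparison there before proposing degradation.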